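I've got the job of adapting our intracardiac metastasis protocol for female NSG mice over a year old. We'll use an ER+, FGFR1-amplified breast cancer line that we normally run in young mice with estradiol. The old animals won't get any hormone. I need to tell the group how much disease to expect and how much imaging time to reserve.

My instinct is to say very little, but that comes from young mice. UCD65, a line of this kind, is driven by estradiol in young hosts, yet colonizes brain and body in aged NSG females without it, even with the ovaries removed. I can't assume our line's need carries over.

I'll pilot it unsupplemented in aged and young ovariectomized mice for three to four months, imaging head and body separately, and plan the old cohort from the aged rates. Until then, I'll reserve imaging and set humane endpoints for systemic disease.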